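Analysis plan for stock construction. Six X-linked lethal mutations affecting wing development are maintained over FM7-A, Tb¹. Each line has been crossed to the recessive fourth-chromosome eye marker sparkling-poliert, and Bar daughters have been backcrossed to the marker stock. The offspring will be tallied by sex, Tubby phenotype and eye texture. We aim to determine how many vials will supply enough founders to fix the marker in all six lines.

No number of vials is expected to suffice. This balancer consists of two separable pieces: one carries Bar and Tubby, and the other is an unmarked fourth chromosome joined to the rDNA and essential X-tip genes. Marker homozygotes lack the second piece, so balancer sons of that class die, although their sisters can survive.

We will therefore diagram both pieces in each cross and will not test the tallies against Mendelian proportions. Each lethal will be transferred to FM7c. Only then will we select sparkling-poliert homozygotes of both sexes as founders.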